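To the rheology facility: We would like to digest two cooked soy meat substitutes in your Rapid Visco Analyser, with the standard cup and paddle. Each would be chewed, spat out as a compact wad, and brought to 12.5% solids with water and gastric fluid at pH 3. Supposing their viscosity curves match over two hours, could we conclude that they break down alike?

Unequal water content would be the usual objection, but you are matching solids. My concern is that you are stirring one coherent mass in thin liquid inside a smooth vessel. Such a mass can travel with the stirrer and stay whole, probably because it meets nothing stationary to break against.

Chewed cereal foods can do this, and I suspect your soy wads could too, though that needs checking. Matching curves might then mean only that both wads rode round on the paddle. Breakdown would be delayed, the viscosities could be off in either direction, and you might miss a real difference.

Let us first run each product and look for a travelling lump. If there is one, we should keep the standard paddle and attach three vertical plastic baffles, 1 × 1 × 50 mm, to the wall, 120° apart. That narrows the gap to about 1 mm and makes the viscosities comparative only. We would check that the paddle turns freely with your material and that the wad now comes apart, confirming by wet-sieving. Then log every second without smoothing. Brief spikes probably mark fragments catching at the baffles, so the time when they cease should give you a qualitative comparison of breakdown.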